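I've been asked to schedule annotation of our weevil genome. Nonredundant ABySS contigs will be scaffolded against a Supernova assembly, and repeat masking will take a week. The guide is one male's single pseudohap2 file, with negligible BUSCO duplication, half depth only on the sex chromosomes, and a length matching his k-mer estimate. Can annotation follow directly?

One assembly will be steering another, and anything listed twice in a guide can be handed on. With a pooled megabubbles export, alleles become separate loci and many or most BUSCOs come out doubled, even from clean contigs. That would mean annotating all over again.

But it requires spare allelic copies in the guide. The pseudohap2 label alone wouldn't exclude them, whereas BUSCO, depth and length together are the right evidence, and all three agree. Half depth on a male's sex chromosomes is expected. This is already one nonredundant pseudo-haplotype from one individual, so I need no time for purging. I'll book scaffolding, the week of masking, and annotation straight afterwards.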